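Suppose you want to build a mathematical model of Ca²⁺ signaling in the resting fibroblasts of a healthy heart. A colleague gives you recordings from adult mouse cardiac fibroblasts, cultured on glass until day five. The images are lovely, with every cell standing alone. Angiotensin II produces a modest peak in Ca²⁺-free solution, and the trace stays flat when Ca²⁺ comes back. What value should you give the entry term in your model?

You are tempted to say zero. But think about why those pictures look so clean. Fibroblasts grown that far apart become myofibroblast-like in about five days. Their release shrinks and their entry can vanish, so you could fit these traces perfectly and still model the wrong cell state.

Ask for a nuclear count and an α-smooth muscle actin stain, then get recordings from cultures above roughly 300 cells per square millimeter. You need surprisingly few cells. Pre-plate a fresh isolate for a day, then put 10,000 cells in 10 microliters on dry glass. A five-millimeter drop covers about twenty square millimeters, giving you about 500 cells in each. Keep it humidified for one to two hours, and gently add medium. Swap serum for 0.01% albumin at least a day before imaging, and record inside the patch.

That 300 is a guide drawn from limited evidence, so try several densities in your own medium. Once largely marker-negative cells show both release and entry, fit both terms from those recordings.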